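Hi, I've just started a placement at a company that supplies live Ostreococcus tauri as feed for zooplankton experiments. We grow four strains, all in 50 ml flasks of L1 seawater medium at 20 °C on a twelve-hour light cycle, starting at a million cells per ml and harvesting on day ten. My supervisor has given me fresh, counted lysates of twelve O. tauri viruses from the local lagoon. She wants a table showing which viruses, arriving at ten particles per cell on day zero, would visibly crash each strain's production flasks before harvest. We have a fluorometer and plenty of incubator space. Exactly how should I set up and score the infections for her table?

The natural design is to infect flasks, leave them until harvest and compare their colour with uninfected controls. That assumes a culture which has crashed stays crashed, and with O. tauri this is doubtful. Susceptible populations commonly contain or generate a small fraction of resistant cells, which keep growing after the rest have lysed.

Is ten days long enough for that to matter? Each flask starts with fifty million cells. If one in a thousand survives and doubles between once and twice a day, the survivors could regain the starting density in five to ten days, while the controls level off. Rarer or slower survivors would leave the flask clear. So a flask that went pale on day three might be green again at harvest, depending on the pairing. Your supervisor asked about crashes before harvest, so you need the whole curve.

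The dose is less troubling. Not every counted particle is infectious, but she specified particles, and a virus that multiplies well has time for several rounds of infection. Adjusting to infectious titre would change her question. Small volumes of fresh lysate should add little nutrient to rich L1. Plates would save room but alter light and gas exchange, and you have space for the real flasks. Chlorophyll fluorescence varies over the light cycle, but a fixed reading time handles that.

Use triplicate 50 ml production flasks for all 48 pairings, plus three uninfected per strain (156 total). Add 500 million particles each on day zero. Read fluorescence and inspect colour at the same hour daily through day ten, since regrowth could hide a crash. Score a crash when at least two replicates visibly pale and fall below 20% of control on any day. Tabulate crash day and recovery separately. I am confident in this design.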